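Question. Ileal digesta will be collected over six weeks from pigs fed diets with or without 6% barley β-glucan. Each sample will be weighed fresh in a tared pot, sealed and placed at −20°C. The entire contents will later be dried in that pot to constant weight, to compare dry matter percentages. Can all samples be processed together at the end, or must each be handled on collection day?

Model answer. Stored material is standing in for fresh, which matters whenever the result depends on a structure that cold can disturb. Freezing can, for example, leave a catechol-degrading enzyme present but inactive. In digesta it can obscure nearly all the viscosity due to β-glucan, probably by aggregation, so viscosity work calls for readings before and after heating, in controls as well.

This measurement, however, is a mass. The polymer may well aggregate, but it weighs the same either way, and no pellet or supernatant is discarded. The wet weight is also fixed before storage. Aggregation therefore cannot change either term in the ratio.

Process the samples together at the end. Dry them as planned, divide net dry weight by net fresh weight, and compare diets with the pig as the replicate.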